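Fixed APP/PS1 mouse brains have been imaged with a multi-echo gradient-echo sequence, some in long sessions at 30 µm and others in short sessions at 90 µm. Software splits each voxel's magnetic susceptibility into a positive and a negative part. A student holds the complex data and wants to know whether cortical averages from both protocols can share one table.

Each voxel's signal sums spins dephasing in fields from paramagnetic and diamagnetic sources. DECOMPOSE-QSM fits these contributions nonlinearly, so regional means need not survive coarsening.

Most plaques are mainly diamagnetic and narrower than 70 µm, so 90 µm voxels dilute them and undersample their fields. Simple cancellation predicts that both components shrink. Instead, diamagnetic magnitude falls while the paramagnetic mean rises, mimicking extra iron. That rise rests on limited evidence, and its mechanism is unconfirmed.

Comparable averages therefore require equal resolution before fitting. Keep the central third of each fine scan's k-space along every axis, rerun the entire reconstruction, check each component's shift, and tabulate only 90 µm values.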